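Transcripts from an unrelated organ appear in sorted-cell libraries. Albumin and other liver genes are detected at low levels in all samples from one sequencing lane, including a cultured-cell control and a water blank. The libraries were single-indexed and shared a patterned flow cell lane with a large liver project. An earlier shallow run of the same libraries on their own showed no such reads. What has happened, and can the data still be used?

This is almost certainly index hopping. On patterned flow cells, leftover adapters or index primers can give molecules another library's index, typically affecting 0.1 to 2% of reads. Single indexing cannot flag these, and the clean earlier run argues against contamination during preparation, provided it was deep enough to detect that level.

The data are usually usable for well-expressed genes and strong enrichment, with some precautions:

- Ask the facility for the liver project's counts and the sample sheet. Stray reads should track abundance in the liver libraries. Check for similar indexes too, and demultiplex with zero mismatches if any are close.
- Use the blank and cultured cells to estimate background, and flag or exclude genes near that level. Simple subtraction distorts the count statistics.
- Distrust weak expression of anything abundant elsewhere in the lane, including your own samples. Low-yield libraries suffer most, which can create false differences between groups.
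- Check that your main findings agree with the shallow run.

If you need rare transcripts or genes shared with liver, resequence the existing libraries without the liver project, after an extra bead cleanup at about 0.8x. They can still hop among themselves, so pool just before loading or use a non-patterned flow cell. For future libraries, use unique dual indexes so hopped reads are discarded.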